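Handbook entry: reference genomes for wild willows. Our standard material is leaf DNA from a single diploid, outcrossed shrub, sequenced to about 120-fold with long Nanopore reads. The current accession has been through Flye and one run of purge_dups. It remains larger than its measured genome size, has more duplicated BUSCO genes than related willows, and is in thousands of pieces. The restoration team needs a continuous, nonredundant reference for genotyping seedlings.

Such drafts arise when a plant's two parental chromosome sets differ enough to assemble separately in places. Each separation branches the graph, interrupts a contig and yields an extra allelic contig, or haplotig. Further purging cannot mend the interruptions, so we remove the reads responsible and rebuild.

1. Confirm that half your coverage would still assemble and that a mosaic of the haplotypes is acceptable. Filtering sacrifices one allele.
2. Log size, contig N50, and BUSCO completeness and duplication, so that rounds can be compared.
3. Identify haplotigs with purge_dups, setting cutoffs from a fresh coverage histogram. Previously filtered loci have about half depth even though they are now unique.
4. Map the current reads to all contigs, haplotigs included, using LAST and then last-split. If haplotigs are omitted, their reads will settle on the retained allele and escape removal.
5. Remove reads assigned to haplotigs. Retain all others, since even unaligned reads may hold missing sequence. Our untested convention removes a split read when most of its aligned bases lie on haplotigs.
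6. Start a new Flye assembly from the retained reads. This is the step that closes breaks, because the graph now has fewer branches.
7. Archive the result and repeat steps 2 to 6 until no haplotigs are reported. Each rebuild can expose more.
8. Exclude rounds with appreciably reduced completeness, which signals lost genes. Use the draft and related willows, scored identically, as yardsticks.
9. Choose the round that best combines contiguity with low duplication. Later rounds can be worse than earlier ones.
10. Map the original reads to check that both alleles now share one sequence. Depth should be mostly full, apart from hemizygous sex-linked regions and alleles too divergent to align. Then polish.

The procedure has little validation beyond a few tunicates. Always report your result beside the once-purged draft to show whether it helped.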